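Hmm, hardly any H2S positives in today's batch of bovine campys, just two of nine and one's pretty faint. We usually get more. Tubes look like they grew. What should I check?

My first suspect is the cysteine medium, assuming you're using lead acetate strips over broth. Old medium or omitted cysteine can give good growth with little H2S. Check the batch record and your positive control. If the control was weak or missing, hold the seven negatives. Also make sure nobody substituted TSI or SIM, where C. fetus is normally negative.

Next come the strips, especially if the pack is old or has just changed. They should hang just above the medium without touching it, with the cap holding them in place. After that, consider a light or tired inoculum, an early reading or a poorly gassed jar, since visible growth can still be too little to darken the paper. Some C. fetus subsp. venerealis biovar intermedius isolates are also slow producers, still negative at the usual 72 hours despite good growth. Reincubate today's tubes, reading daily to day five before calling any negative, and see whether the faint one strengthens.

The quickest way to separate these is to run a known positive, such as C. fetus subsp. fetus, in old and fresh medium, each with old and new strips. Use Brucella broth with 0.02% cysteine and a heavy inoculum from a 48 hour plate, and incubate microaerobically at 37°C with a fresh gas pack. Failure that follows the medium or strips identifies the culprit, while four good positives point to the original inoculum, the incubation or the isolates themselves. Repeat the nine in fresh medium alongside to save a few days, with a known negative and an uninoculated tube. Keep strong producers such as C. sputorum in a separate jar so they can't darken neighbouring strips.

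If the controls behave and the same seven stay negative at day five, they are probably true negatives. C. fetus subsp. venerealis biovar venerealis is H2S negative, and several isolates from one herd could easily skew a batch of nine, so check where they came from. Confirm the subspecies by nahE and ISCfe1 PCR, with 1% glycine tolerance as support, and the biovar by L-cysteine transporter PCR, since a few intermedius stay strip negative. Send any that remain ambiguous to a reference laboratory, particularly if breeding decisions depend on them.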